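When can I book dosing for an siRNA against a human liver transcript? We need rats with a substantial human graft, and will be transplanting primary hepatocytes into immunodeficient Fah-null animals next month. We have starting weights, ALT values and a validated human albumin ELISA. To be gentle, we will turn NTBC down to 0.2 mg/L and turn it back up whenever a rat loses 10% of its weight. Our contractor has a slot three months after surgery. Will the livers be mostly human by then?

Your low-dose phase has no end date, and that threatens the whole booking. Left on 0.2 mg/L, these rats typically die in about three weeks. Their weight does not dependably follow ALT and AST, so an animal may be beyond saving before it meets your threshold. Mice decline slowly enough for such a rule to work.

Set the dates in advance:

1. Hold the animals on 5 mg/L NTBC in their water.
2. On day −14, inject retrorsine at 30 mg/kg intraperitoneally to stop host hepatocytes from dividing.
3. On day −7, begin **seven days at 0.2 mg/L followed by four at 5 mg/L**.
4. On day 0, infuse 2.5 million hepatocytes into the portal vein.
5. Keep that cycle running to the end, with every bottle change on the cage card. Use weight and clinical signs for early rescue or humane endpoints, and never postpone a change because a rat seems fine.

Before committing cells, try this in small untransplanted groups from your colony, even if surgery has to wait. Find a concentration that injures substantially but extends survival compared with withdrawal. Then take the longest phase tolerated repeatedly, judged on survival, enzymes and fibrosis. There is little slack, as two extra days per phase can cost half a cohort. Ki67 should label roughly 3% of host hepatocytes during cycling, and retrorsine should suppress that.

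As for the slot, let it go. Even a good graft may be only about a third of the liver at seven months, and some stall much lower. Book from the albumin trend, and confirm the human-marker-positive fraction in whole sections from three lobes.

Treat that forecast as provisional. Experience is limited, and your exact combination of low dose and weight trigger is untested, so how much the calendar adds beyond dose and retrorsine is unknown.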